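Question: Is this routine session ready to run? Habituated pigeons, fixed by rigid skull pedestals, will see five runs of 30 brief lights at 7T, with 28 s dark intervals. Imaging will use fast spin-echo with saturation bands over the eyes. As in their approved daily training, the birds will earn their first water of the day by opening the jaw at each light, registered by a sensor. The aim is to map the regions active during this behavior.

Model answer: Jaw movement might seem to threaten the images, but rigid fixation keeps head displacement negligible during drinking.

Long, repetitive sessions also raise the question of whether the subject stays engaged. Attention lapses when stimuli carry no consequence. Pigeons that merely watch lights tend to close their eyes and sleep, probably reducing the mean response.

These pigeons, however, arrive thirsty, and every light is a chance to drink. Motivation is already part of each trial, and the sensor already records participation. Activity related to reward and jaw movement belongs in the map, since the aim covers the whole behavior and makes no claim about vision alone.

The session is ready. It needs no additional measure to keep the birds awake, and should be run as written.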